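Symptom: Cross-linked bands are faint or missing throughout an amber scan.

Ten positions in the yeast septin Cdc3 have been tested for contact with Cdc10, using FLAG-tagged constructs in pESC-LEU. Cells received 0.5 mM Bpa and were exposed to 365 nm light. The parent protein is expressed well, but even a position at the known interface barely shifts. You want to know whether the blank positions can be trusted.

Do not trust them yet. This vector contains a leucine tRNA gene, beginning 463 nucleotides upstream of the LEU2 coding region, that reportedly interferes strongly with Bpa incorporation. Longer irradiation cannot activate Bpa that was never incorporated. In the empty vector, confirm that the HpaI and SfoI sites are unique, remove the intervening segment and religate. Verify the junction and leucine-independent growth, then rebuild the mutants. Because the evidence is qualitative, compare the interface mutant on both backbones. Interpret blanks only once it gives a clear shift requiring Bpa and light.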